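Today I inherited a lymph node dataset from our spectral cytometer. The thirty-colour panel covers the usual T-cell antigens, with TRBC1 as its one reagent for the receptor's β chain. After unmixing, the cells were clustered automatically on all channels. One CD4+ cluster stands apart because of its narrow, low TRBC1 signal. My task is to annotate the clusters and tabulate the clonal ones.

The algorithm used TRBC1 to build this cluster, so its narrow signal is no independent evidence. Spurious dim subsets are common when only that isoform is stained, including in benign specimens, and thirty colours do not fix that. My annotation will be "indeterminate". I will redefine the αβ populations without the TRBC1 channel and request a restain containing both TRBC1 and TRBC2. To count as restricted, a population needs over 85% of one isoform among at least 200 events. Without that restain or a separate clonality test, the annotation stays.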